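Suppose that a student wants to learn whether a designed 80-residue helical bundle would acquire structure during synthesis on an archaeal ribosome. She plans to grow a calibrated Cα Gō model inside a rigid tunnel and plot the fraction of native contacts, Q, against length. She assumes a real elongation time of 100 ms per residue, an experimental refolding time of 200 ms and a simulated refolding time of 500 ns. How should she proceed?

She should start at 250 ns per residue and check that choice against tenfold slower growth.

Question 1. Where does 250 ns come from?

Answer. It preserves the real ratio of synthesis time to refolding time. Multiply the real time per residue by the simulated refolding time, and divide by the experimental refolding time: 100 ms × 500 ns / 200 ms = 250 ns.

Question 2. Why can't she grow the bundle much faster and regard any structure as a conservative estimate?

Answer. Excessively fast growth in a rigid tunnel raises Q, which can make a protein that folds after release appear to start early. For Brownian dynamics of CI2 in a purely repulsive ribosome, 10 ns per residue produces this excess, whereas 100 ns is adequate. Her protein and tunnel may have another threshold.

Question 3. When can she trust her plot?

Answer. She should compare mean Q at each length between about 50 production trajectories and about five at 2,500 ns per residue. A difference beyond sampling uncertainty means slowing down and repeating. She should adopt the first interval that passes.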